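A biochemist would naturally expect two protein-shelled bacterial compartments of similar size to purify together. Yet when Salmonella makes both carboxysomes and propanediol utilisation compartments, each standard preparation can recover only its own compartment's enzyme activity. Nobody knows why. In general, a purification may select among things that we think of as one class, so absence from the product needn't mean absence from the source.

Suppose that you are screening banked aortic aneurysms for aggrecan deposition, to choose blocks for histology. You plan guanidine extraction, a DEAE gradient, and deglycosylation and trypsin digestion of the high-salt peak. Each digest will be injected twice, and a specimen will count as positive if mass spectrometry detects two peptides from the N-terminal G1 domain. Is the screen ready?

Aggrecan also comes as more than one population. The high-salt peak recovers molecules with glycosaminoglycan chains, while cleaved G1 is missed, like the second compartment. A specimen full of fragments could be scored negative. Unlike the bacterial case, this separation is understood, and you need no second purification because the extract can be measured directly.

In aneurysmal aorta, aggrecan and versican G1 signals are lower after enrichment than before it. Proteoglycans overall gain only about threefold, and a tendency for C-terminal G3 to rise can disguise the G1 drop in protein totals. Amend the screen as follows.

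1. Dialyse into 150 mM NaCl at pH 7.5 and reserve unfractionated extract.
2. In a pilot, keep the flow-through, early peak (about 250–600 mM) and late peak (650–900 mM).
3. Deglycosylate and digest all four samples identically, and compare G1 and G3 separately.
4. Score specimens for G1 using the unfractionated extract.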